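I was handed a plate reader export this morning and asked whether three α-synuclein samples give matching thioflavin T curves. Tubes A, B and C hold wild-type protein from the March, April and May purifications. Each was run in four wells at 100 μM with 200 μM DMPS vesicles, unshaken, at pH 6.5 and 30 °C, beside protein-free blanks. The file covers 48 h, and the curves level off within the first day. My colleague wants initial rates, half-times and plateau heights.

A hasty comparison at 48 h would get the order wrong if the plate held a slow variant. On DMPS, mutants such as G51D and E46K can lie flat or linger on false plateaus for 200–300 h, then reach 50 or more times the wild-type fluorescence. For those, I would need at least 400 h of readings, room for 600 h, generous detector headroom and structural samples along the way.

All three of these tubes contain wild type, however. Its signal is expected to level off within a day under these conditions, and it has. There is no slow mutant waiting to overtake the others, and everything requested is already in the file. I will do the ordinary analysis.

1. I will plot every well and check for bubbles, abrupt jumps and readings at the detector limit.

2. I will subtract the mean protein-free blank at each time point.

3. For each well, I will take the starting signal, F0, from the earliest readings and the plateau, Fp, from the median of the last 12 h. The height is Fp − F0.

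4. I will fit a straight line to the early, roughly linear part of the rise, using the same window throughout. Its slope is the initial rate in fluorescence units per hour.

5. I will find the half-time by interpolating where the trace crosses F0 + 0.5 × (Fp − F0).

6. I will give each batch's mean and standard deviation for all three quantities and compare the gaps between batches with the scatter among wells. If one batch stands apart, I will check its concentration and repeat it.

My summary will describe agreement in fluorescence kinetics over 48 h. It will make no claim about yield or mature fibril structure, which can keep changing under a constant signal. This job needs no longer run.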